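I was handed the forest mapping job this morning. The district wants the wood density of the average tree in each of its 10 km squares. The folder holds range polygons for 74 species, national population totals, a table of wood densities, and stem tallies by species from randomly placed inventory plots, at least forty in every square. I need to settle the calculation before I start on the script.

I will weight each species by its stem tally in that square: mean = Σnt/Σn, with n as stems per hectare sampled and t as wood density.

Is there any reason to hold back? Weighting goes wrong when local numbers are guessed from total population over range area. Those guesses tend to add more error than they remove, so with only polygons and totals I would average the species equally. But these stems were counted where they grow, in every square. The ordinary weighted mean answers the district's question, and I can start coding.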